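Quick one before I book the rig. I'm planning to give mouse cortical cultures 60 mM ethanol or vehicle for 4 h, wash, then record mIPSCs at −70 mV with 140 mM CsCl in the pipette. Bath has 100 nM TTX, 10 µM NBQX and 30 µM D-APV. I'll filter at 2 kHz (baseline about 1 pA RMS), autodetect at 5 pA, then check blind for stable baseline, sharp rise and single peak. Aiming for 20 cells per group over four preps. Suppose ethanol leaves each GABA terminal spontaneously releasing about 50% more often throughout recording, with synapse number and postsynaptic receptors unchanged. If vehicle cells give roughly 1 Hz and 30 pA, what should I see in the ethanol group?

From the neuron's side, four hours in ethanol are followed by a wash that clears it within minutes, then a wait on the rig. You are therefore recording early withdrawal. An effect could fade during that wait, but you have supposed that release stays elevated throughout recording, so it is still there to measure.

In the bath, the cell loses fast glutamatergic input and most of its sodium current. Your 100 nM TTX is below the customary dose, and surviving spikes would add evoked events. However, it is still roughly ten or more times the half-blocking concentration for the relevant channels, and with NBQX and APV removing excitatory drive, appreciable firing is unlikely.

After break-in, chloride fills the cell over a few minutes and its reversal potential approaches 0 mV, so each GABA quantum produces an inward current of the same size in both groups. Events around 30 pA comfortably clear your 5 pA threshold. More frequent release does mean more overlaps failing your single-peak check, but with a rough 20 to 30 ms overlap window, only 2 to 3% of intervals are that short at 1 Hz, versus 3 to 4.5% at 1.5 Hz. That barely dents a 50% increase.

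You should see about 1.5 Hz in the ethanol group, with amplitude still around 30 pA and unchanged rise and decay. Mean inter-event intervals should shorten from about 1 s to 0.67 s, while the amplitude distributions overlap. Go ahead and book the rig.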